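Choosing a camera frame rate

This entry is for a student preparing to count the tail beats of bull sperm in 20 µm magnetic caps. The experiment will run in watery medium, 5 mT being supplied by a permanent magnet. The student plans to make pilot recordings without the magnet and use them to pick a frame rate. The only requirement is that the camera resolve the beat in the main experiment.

1. Identify the quantity that sets the frame rate. Here it is approximate beat frequency. Omitting the magnet matters when estimating speed, since these swimmers move about 1.6 times as fast along their paths at 5–10 mT. Their beat frequency does not change detectably, so field-free pilots suit this task.

2. Record several capped cells for three seconds at 500 frames per second, in the working medium and at the working temperature. Starting fast prevents a rapid beat from appearing as a slower one.

3. Count cycles of flagellar curvature or of the cap's side-to-side motion, and divide by the recording time. Either signal gives the beat frequency.

4. Take the highest frequency among the cells, so that the setting covers the quickest beaters as well as typical ones.

5. Multiply it by the number of frames wanted per cycle. Ten gives a comfortable margin for counting beats. Select the next available frame rate above that product and use it unchanged at 5 mT.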